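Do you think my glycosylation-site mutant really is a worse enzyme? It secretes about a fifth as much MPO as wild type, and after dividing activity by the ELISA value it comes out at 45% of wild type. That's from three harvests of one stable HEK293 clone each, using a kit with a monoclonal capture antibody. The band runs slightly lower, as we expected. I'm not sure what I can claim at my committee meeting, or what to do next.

It may be, but you can't claim that yet. Peroxide from cells and medium irreversibly inactivates secreted MPO, which the ELISA still counts. Low secretors probably lose a larger fraction, so your mutant could look worse with normal catalysis.

The 45% also assumes that the ELISA detects both proteins equally and is accurate at both concentrations. Three harvests of one clone show only that the clone is repeatable, and a fivefold secretion difference could come from clonal variation alone.

The other strong candidate is that a smaller fraction of the mutant is properly folded and carries heme, which lowers activity per ELISA unit even if the active molecules work normally. Next comes measurement bias from comparing samples at different dilutions or near background. Altered antibody binding is also possible, although weaker capture would underestimate the mutant protein and make its specific activity look better.

Start by growing both clones with and without about 0.5 µM catalase, replacing the medium daily, and titrate until specific activity plateaus in both. Adding it after harvest is too late. Immunocapture the MPO and wash before measuring activity, since catalase consumes the assay's peroxide. If the gap closes, it reflected peroxide exposure.

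Meanwhile, use the harvests you have. Run dilution series in both assays, including wild type diluted fivefold in parental conditioned medium. If that control also loses apparent specific activity, suspect the assays or the medium. Then blot equal ELISA amounts with a polyclonal antibody, ideally after PNGase F. Equal bands support the ELISA, while unequal ones mean you should quantify another way.

Next, compare three independent transfections or stable pools per construct with catalase, measuring both lysate and medium to distinguish low expression from retention. If the deficit persists, purify both proteins free of catalase, which also contains heme, and compare the Soret to 280 nm ratio and activity per heme. Less heme with normal activity per heme indicates defective maturation, whereas lower activity per heme across substrate concentrations supports a catalytic defect.

For the committee, show the three harvests individually and say, "In one clone per construct, the mutant gave about 20% of wild-type secreted immunoreactive MPO and 45% of the activity per ELISA unit. Its mobility is consistent with loss of a glycan, and I am testing whether the differences reflect peroxide damage, the clone, the measurement, maturation or catalysis." That is a respectable preliminary result with a clear plan.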